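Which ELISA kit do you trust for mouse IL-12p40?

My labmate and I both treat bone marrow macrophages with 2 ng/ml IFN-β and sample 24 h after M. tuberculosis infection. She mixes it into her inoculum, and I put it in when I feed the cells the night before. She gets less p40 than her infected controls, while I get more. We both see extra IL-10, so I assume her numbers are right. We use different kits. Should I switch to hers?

Both kits may be fine. You two are using schedules that can have opposite effects. IFN-β delivered with the bacteria suppresses p40, largely through IL-10, and lowers TNF-α too. Delivered 8–12 h earlier, it raises p40 and, more modestly, TNF-α. IL-10 goes up regardless, usually most with dosing near infection, so it cannot tell you whose numbers are right. Early exposure might prime the cells, but that explanation has not been established.

You can settle this with a shared batch of macrophages and either kit.

1. Count backward from one infection time and treat separate wells at minus 12, 8, 4, 2 and 0 h. Give each set an infected vehicle control, and collect everything at plus 24 h.
2. Agree on washing. If only one of you removes the interferon, you are also changing whether it remains present during infection.
3. Express p40 as treated divided by matched control. I would expect less than one at 0–2 h and more than one at 8–12 h. Her condition must suppress on that plate before you call yours a reversal.
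4. Read IL-10, TNF-α and IL-1β from the same supernatants. IL-1β inhibition should weaken at the longest lead without becoming an increase.
5. Repeat with fresh cell preparations to estimate the size and crossover time. The supporting evidence is sparse, and other doses or strains might behave differently.
6. For mechanism, run every schedule in IL-10-deficient cells too. They start higher, so compare proportional changes against their own controls.

If anyone suggests receptor knockouts as a tiebreaker, those address endogenous type I interferon and need a separate prediction. Without added IFN-γ, they produce less p40, TNF-α and IL-10, and more IL-1β.

Also, report your increase specifically as p40. Bioactive p70 can remain barely detectable, and these cultures cannot show that pretreatment would protect a mouse.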